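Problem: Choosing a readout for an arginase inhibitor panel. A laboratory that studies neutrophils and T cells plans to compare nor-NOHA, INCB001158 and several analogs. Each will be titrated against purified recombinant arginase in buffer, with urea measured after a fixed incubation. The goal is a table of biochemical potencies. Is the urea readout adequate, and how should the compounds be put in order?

Assessment: The urea readout is adequate. Enzyme activity becomes an unreliable guide when the question is how human neutrophil supernatant affects T cell proliferation. In medium with 150 µM arginine and dialyzed serum, a 24-hour supernatant stimulates fresh, bead-activated T cells even though it contains considerable arginase activity. This panel uses purified enzyme in buffer, with neither supernatant nor T cells, and inhibition of that enzyme is exactly what the table will report.

Action: Choose an enzyme amount and incubation time that keep urea formation linear. Use the same arginine concentration, manganese concentration, pH and preincubation for every compound, since these can shift apparent potency. Include vehicle wells and enzyme-free blanks, and test each compound with a urea standard to detect interference with color development.

After subtracting blanks, calculate percent inhibition as 100 × (1 − urea with compound / urea with vehicle). Fit this against log concentration to obtain each IC50, and repeat in independent runs. List the compounds from lowest to highest IC50, with the assay conditions stated.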